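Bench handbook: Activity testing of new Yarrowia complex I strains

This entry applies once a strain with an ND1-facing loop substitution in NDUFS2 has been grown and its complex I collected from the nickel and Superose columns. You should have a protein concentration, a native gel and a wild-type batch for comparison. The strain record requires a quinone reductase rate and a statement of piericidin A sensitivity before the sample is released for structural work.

1. Use deamino-NADH as the donor for every recorded rate. The alternative dehydrogenase NDH2 can pass through both columns in variable amounts, making inactive variants appear active and piericidin-resistant with NADH. It has almost no activity with deamino-NADH.

2. Combine 0.5 µg/mL enzyme and 200 µM decylubiquinone in lipid-containing assay buffer at 32 °C, then add 200 µM donor. Include wells with 1 µM piericidin to test sensitivity.

3. Repeat with NADH, because insensitive activity found only there flags NDH2. Look near 60 kDa on SDS-PAGE too, as native gels can conceal it.

4. Convert the slope of A340 minus A380 to µmol/min/mg using |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × mg/mL enzyme).

5. Compare with inhibited wild type, which sets the background. Enter a matching rate that piericidin cannot lower as undetectable. Titrate piericidin if the inhibited rate is distinctly higher, since simply subtracting it could discard real resistance.

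6. List complex I content separately, and normalize only rates that exceed background. Scaling up a baseline reading falsely suggests surviving activity.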